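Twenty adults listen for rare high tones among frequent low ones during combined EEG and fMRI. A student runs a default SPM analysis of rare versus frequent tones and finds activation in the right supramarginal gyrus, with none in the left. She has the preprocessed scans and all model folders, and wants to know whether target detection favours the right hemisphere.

Question 1: What should she examine before answering, and why?

She should examine the group and individual masks on the anatomy, quantify supramarginal coverage, and search each mean image for darkening. EEG equipment, probably through its cables, can reduce local intensity below SPM's inclusion limit of 80% of the global mean. Exclusion in one listener leaves that cortex untested for all twenty, at any significance level.

Question 2: How can she recover excluded cortex that retains signal?

Using normalised, smoothed data, she divides the grand mean image G by each listener's mean image M, avoiding near-zero values. She multiplies that listener's volumes by the result, refits both levels and confirms coverage. Darkening common to everyone remains, so persistent gaps call for a reduced intensity threshold with an explicit brain mask.

Question 3: When may she claim a rightward preference?

She needs a direct difference between equally covered homologous regions, after comparing their temporal signal-to-noise ratios, which rescaling leaves unchanged. Because the correction is lightly tested, she should also check whether activation tracks 1 − M / G. Without usable left-sided signal, the question stays open.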